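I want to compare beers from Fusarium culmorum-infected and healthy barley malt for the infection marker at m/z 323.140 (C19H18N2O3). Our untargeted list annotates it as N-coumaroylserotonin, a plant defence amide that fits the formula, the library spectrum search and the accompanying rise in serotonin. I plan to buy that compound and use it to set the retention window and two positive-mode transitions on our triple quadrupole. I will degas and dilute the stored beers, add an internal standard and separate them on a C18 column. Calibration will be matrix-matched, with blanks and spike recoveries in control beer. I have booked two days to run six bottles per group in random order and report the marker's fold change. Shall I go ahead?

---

Protonated C19H18N2O3 comes to about 323.139, so the mass fits, but it fits every isomer equally well. The library match narrows things only as far as the fragments are distinctive and the alternatives are in the library. An amide with its oxygen placed differently, such as a cinnamoyl group on a more oxidised tryptamine, could share the formula and some indole fragments. Rising serotonin adds little, since infection stimulates tryptophan metabolism broadly and would raise those relatives too.

That matters because the retention window and both transitions will come from the purchased compound. If the marker is an isomer, it could elute outside the window or fragment differently, and I would see nothing. Alternatively, I could measure a little real coumaroylserotonin and report its fold change as the marker's. Calibration, blanks and spike recoveries would all pass in either case, because they test the standard, and nothing yet ties that standard to the original peak.

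Ion suppression could also create or conceal a difference, since infected malt changes the beer's composition. Dilution, an internal standard and matrix matching should keep that modest. Instrument drift is covered by the random order. Six bottles per group can reveal a large change, although bottles from a single brew would describe only that brew. None of these would make me delay.

I would buy the standard but hold the two-day run until one check is done. On the original untargeted method, inject the standard, an infected beer and that beer spiked with a comparable amount of standard. Look for a single enlarged peak and matching fragment ratios, including the coumaroyl ion at 147.044 and the serotonin-derived ion at 160.076. I cannot say the annotation is wrong, but the risk is substantial enough to justify three injections. If they agree, proceed. If they differ, build the transitions and window from the beer's own peak and report its relative change as an unidentified marker.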